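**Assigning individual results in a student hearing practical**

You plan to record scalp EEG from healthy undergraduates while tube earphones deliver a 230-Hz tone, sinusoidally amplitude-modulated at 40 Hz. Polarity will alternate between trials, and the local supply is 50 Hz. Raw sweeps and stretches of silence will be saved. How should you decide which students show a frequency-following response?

**What can go wrong**

Reading only the 230-Hz carrier could miss a responder. A modulated tone also contains two sidebands, and phase locking to either is a frequency-following response. Healthy adults occasionally pass at the upper sideband without passing at the carrier. The evidence is limited and comes from a fixed-polarity 220-Hz tone, so tally results by frequency to check your own setup. The pattern is not established for lower sidebands.

**Procedure**

1. Before viewing responses, list the carrier and the carrier plus and minus the modulation rate: 230, 270 and 190 Hz. Exclude mains harmonics, of which there are none among these. Analyze the 40-Hz envelope response separately.
2. Average the sweeps in time for each polarity, subtract one average from the other, and take the power spectrum. Adding the averages would cancel all three targets.
3. Give every student the same test. One option is to subtract resting power, compare each bin with the mean of the others by permutation, and require a significant peak within ±2 Hz of a target.
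4. Apply the complete three-target rule to separate, matched silent epochs. Extra targets give noise extra opportunities, so tighten the rule if silence passes more often than your intended false-positive rate.
5. Record with the sound tube clamped. Electrical leakage contains sidebands too, and any peak that remains cannot be credited to the brain.

**Resolution**

Keep the carrier in the rule, because a sideband is detected less often and cannot replace it. If nothing passes, review noise and the number of accepted sweeps, then write "not detected," which does not establish impairment. If any target clears the checks, mark the response present and name the frequency. Record a sideband-only student as a responder, with no abnormal flag.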